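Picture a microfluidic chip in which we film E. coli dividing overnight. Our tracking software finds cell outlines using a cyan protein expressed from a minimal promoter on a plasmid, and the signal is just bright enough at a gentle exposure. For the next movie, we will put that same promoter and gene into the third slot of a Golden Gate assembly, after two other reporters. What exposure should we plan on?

We cannot know yet. The new slot changes the four-base scar beside the promoter, in DNA that RNA polymerase touches, and expression can move tenfold or more. Our signal has no such margin, so keep the old junction if you can. A spacer that looks neutral on paper is no dependable remedy. If the junction must change, measure the candidate contexts, take the worst, and insert 36 random bases between scar and promoter. Screen about two hundred clones for the original brightness, sequence a confirmed match, and check the finished plasmid before filming.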